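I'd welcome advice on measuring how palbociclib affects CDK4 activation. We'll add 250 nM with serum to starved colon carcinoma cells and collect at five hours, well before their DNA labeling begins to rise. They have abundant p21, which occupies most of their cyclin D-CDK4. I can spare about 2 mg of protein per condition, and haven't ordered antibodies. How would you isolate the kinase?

People often fear that arrested cells will be compared with controls already in S phase, but your harvest comes before either group gets there.

The harder issue is that choosing an antibody means choosing a population of complexes. Two antibodies may collect nearly the same molecules at baseline and different ones after a drug has altered the associations. Baseline overlap therefore cannot tell you that one will suffice.

For you, anti-cyclin collects CDK4 regardless of p21, whereas anti-p21 misses any kinase lacking it. Palbociclib probably leaves the active complexes without p21. The first antibody alone would suggest that nothing had happened, and the second would suggest a general loss of activation.

Order both kinds. With cellular pRb phosphorylation suppressed, expect T172 phosphorylation and in vitro activity to persist in the cyclin D1 pull-down and decline in the p21 pull-down, bearing in mind that the support is qualitative and limited to one line. Reserve an aliquot for phospho-T826 and total pRb, then divide the rest among cyclin D1, cyclin D3 and p21 antibodies. Measure CDK4, cyclin and p21 in each precipitate. Give activity per recovered CDK4 and the phosphorylated fraction from two-dimensional gels, and list the recoveries too, since ratios alone would hide redistribution.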